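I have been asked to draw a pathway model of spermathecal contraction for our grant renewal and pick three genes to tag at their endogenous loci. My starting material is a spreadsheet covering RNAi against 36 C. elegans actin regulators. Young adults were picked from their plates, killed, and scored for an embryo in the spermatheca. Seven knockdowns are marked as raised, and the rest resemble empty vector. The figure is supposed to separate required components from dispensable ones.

The seven can advance, but the "dispensable" half of my figure has no support yet. These worms crawled until they died. A knockdown can give a normal count and still fail most transits once immobilized, perhaps because body wall contractions otherwise push embryos out. Counting more worms would not reliably reveal that, and I could spend months tagging the wrong genes.

So I need movies first, starting with paralogs and partners of the seven. I will mount live young adults on 5% agarose with 0.05 µm polystyrene beads and record the first ovulation at one frame per second, until exit or for 30 minutes. I will film five per gene, extending to at least ten after anything odd. Identically mounted controls must almost always finish. Unfinished transits count as failures, which I will compare by Fisher's exact test, and I will compare timings too.

A gene leaves my model only if both assays look normal, with a caveat about incomplete knockdown. Unfilmed genes get marked "unresolved." New hits get marked "defective under immobilization," since help from movement remains untested.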